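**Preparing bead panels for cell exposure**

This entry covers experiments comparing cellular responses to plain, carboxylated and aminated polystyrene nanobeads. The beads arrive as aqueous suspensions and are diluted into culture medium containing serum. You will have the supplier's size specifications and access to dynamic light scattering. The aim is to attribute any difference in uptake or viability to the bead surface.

Most people would sonicate all three alike for fairness. However, this can aggregate aminated beads while leaving the others well dispersed, changing the dose cells receive.

1. Size each stock in water. A polydispersity index (PDI) below about 0.08 suggests little needs dispersing.
2. Split each dilution in medium into vortexed and sonicated aliquots, and measure immediately beside a medium blank. This is the essential step, because it separates handling effects from medium effects.
3. Omit sonication wherever it alone broadens the distribution. Even near zero zeta potential, vortexed aminated beads can initially remain single. If both aliquots are poor, investigate stock, concentration and medium.
4. Adopt each type's gentlest treatment that reliably yields one main peak near bead size and a PDI around 0.2 or lower. Fairness depends on matching dispersions.
5. Check for mostly single beads by electron microscopy, since scattering overweights clusters.
6. Dose immediately and remeasure after exposure, because aminated beads can aggregate gradually.

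The supporting evidence is limited, so repeat step 2 whenever materials or settings change.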